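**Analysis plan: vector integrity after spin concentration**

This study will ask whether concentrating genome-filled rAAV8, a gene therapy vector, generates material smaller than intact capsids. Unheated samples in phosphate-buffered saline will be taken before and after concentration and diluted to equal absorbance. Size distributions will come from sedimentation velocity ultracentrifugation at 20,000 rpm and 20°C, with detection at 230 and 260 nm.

Most analysts would first integrate the signal from species smaller than capsids, and we will do exactly that. Such a reading misleads in mass photometry, where unheated full rAAV8 on bare glass produces broad counts below 2 MDa that track capsids leaving the surface. Our distributions come from sedimentation through solution, so no surface arrivals or departures are counted.

We will divide the absorbance signal sedimenting more slowly than empty capsids by the total, and report any increase after concentration as additional smaller material.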